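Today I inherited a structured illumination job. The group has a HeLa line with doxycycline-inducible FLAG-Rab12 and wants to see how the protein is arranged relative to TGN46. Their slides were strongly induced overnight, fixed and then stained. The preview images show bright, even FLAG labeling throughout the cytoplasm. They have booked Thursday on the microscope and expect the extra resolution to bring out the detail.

I need new slides before I need better optics. Strong induction probably leaves plenty of Rab12 free in the cytosol, and it is now crosslinked around the Golgi. That light will add noise to the reconstruction. Neither further permeabilization nor switching the tagged end would clear it.

So I will start from live cells and fix last. My buffer will be ice-cold potassium acetate (110 mM), HEPES (20 mM, pH 7.2) and magnesium acetate (2 mM). I will wash twice, extract on ice for 5 minutes with 40 µg/mL digitonin, and wash again. Next come 5 minutes in fivefold buffer, one normal wash and paraformaldehyde.

The support for this is qualitative and other groups have had uneven success, so I want a check before Thursday. I will prepare parental cells and an unextracted induced coverslip too, and make sure TGN46 keeps its shape. If FLAG vanishes altogether, I will replace the salty wash with normal buffer. My legend must say that we mapped only the protein that survived extraction.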